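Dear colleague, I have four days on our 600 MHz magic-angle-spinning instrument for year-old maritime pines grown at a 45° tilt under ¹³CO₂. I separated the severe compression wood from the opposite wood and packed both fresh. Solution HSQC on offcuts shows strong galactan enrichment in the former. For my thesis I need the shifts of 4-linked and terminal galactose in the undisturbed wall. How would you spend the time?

Split it between the two tissues and run the same 2D experiment on each: cross-polarisation proton-driven spin diffusion, with 30 ms mixing, a 1 ms ramped contact and a 2 s recycle delay.

You may have seen galactan assigned by INADEQUATE tuned to mobile components. Your tissue is a poor candidate, because even fresh compression wood holds its galactan in a fairly immobile, disordered state. You would recover little beyond broad backbone C3 and C4 signals and partly resolved terminal C4 and C5. Brief spin diffusion instead links C4 to its whole residue, with little transfer to other polymers.

After identical processing, extract the C4 traces at 78.5 ppm (4-linked) and 69.5 ppm (terminal). Scale the opposite-wood data to match cellulose at 89 ppm, then subtract each opposite trace from its compression counterpart. Move the scale factor up and down, and tabulate only peaks that keep their positions. Look for a complete galactose pattern in both results.

Your HSQC supplies independent support, which matters because this approach has had little testing across pines. Report shifts without concentrations, since the reference is not galactan-free.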